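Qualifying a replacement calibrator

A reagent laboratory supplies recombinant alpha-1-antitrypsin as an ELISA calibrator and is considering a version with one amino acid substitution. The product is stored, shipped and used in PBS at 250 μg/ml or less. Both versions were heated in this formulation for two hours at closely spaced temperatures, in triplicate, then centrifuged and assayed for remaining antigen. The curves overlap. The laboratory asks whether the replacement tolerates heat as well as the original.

The deciding detail is that this protein spends its whole working life in dilute PBS, the medium in which it was tested. Overlapping curves deserve suspicion when they are used to predict behaviour inside cells. There, hundreds of grams of macromolecules per litre favour self-association and can expose a weakness that buffer conceals. Such a question calls for heating both proteins with and without a crowder such as 30% Ficoll. This calibrator never meets those conditions, so the ordinary comparison is the right one.

Express each supernatant reading as a percentage of the same protein's control held at 4°C. Fit each curve to obtain T50, the temperature at which half the antigen remains, and calculate T50(replacement) − T50(original) with its confidence interval. If the interval excludes any loss large enough to matter for the product, report that the replacement has comparable heat stability in this formulation. State the buffer, protein concentration and heating time alongside the result, because the assay measures irreversible loss under those particular conditions.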